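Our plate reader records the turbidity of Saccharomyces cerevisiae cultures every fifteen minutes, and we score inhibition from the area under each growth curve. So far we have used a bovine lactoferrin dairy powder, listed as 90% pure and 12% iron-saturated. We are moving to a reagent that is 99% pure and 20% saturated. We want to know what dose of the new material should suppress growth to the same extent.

Measure the fragment content of both products, and test each at three iron levels before converting any dose. The reason lies in how a growth curve arises.

If inhibition came only from withholding iron, potency would scale with purity × (1 − fractional saturation). That gives 0.79 for both products and predicts equal doses. However, the yeast meets both whole lactoferrin and its fragments, some of which are far more antifungal than their parent. The formula has no term for them. Largely intact material may need roughly 8 to 16 times the dose of a fragment-rich powder, even after being stripped to lower saturation. Each curve thus depends on two unknowns, composition and iron status, which must be varied separately.

To establish composition, run about 2 and 100 μg of each product by SDS-PAGE. The overloaded lane reveals minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF.

To vary iron, divide each product into three. Leave one portion untreated. Dialyse another against pH 3 citrate and then water, for a day each. Give the third ferric nitrilotriacetate at two irons per protein, then dialyse it. Remeasure protein, because dilution mimics lost potency, and measure iron by ICP-MS. Percent saturation is 100 × moles of iron / (2 × moles of lactoferrin).

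Record all six dilution series together, up to about 1,024 μg/ml, with one medium and one inhibition threshold. Differences within a product estimate the iron effect, while the difference between depleted products estimates the source effect. A single twofold step is inconclusive.

The powder may stay active after dialysis yet fail after loading. This does not rescue the formula, since fragments can be retained and bound iron may limit peptide release. The expected gap rests on few products, and its link to fragments is correlational, so check by testing a controlled digest of the intact protein.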